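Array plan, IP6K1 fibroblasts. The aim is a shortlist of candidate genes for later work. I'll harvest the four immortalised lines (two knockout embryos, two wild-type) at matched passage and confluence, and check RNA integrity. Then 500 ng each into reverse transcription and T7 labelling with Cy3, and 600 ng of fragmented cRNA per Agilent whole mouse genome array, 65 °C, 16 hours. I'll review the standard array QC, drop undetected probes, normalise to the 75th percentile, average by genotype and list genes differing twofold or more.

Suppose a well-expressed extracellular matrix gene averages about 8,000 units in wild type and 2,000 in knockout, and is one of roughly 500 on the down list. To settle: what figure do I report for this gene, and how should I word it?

The arithmetic gives 2,000 divided by 8,000, or 0.25, so the question is whether anything makes that misleading. Both signals should be well above background and below saturation on an Agilent array, and probe efficiency is shared between genotypes. Normalisation would have to be off twofold to bring this gene to your cutoff. Five hundred reduced genes among many thousands detected should move the 75th percentile only slightly, so I would not worry about the measurement.

The more substantial issue is that independently immortalised fibroblast lines differ, and matrix genes are particularly variable. Fourfold differences can arise from embryo or line history alone, and matching passage and confluence does not remove that. This limits attributing the change to IP6K1, but it does not invalidate the observed difference or its use in a shortlist. Look at the four individual values: knockouts at 1,800 and 2,200 against wild types at 7,500 and 8,500 make a better candidate than an average driven by one line.

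Report it as about fourfold lower, with a knockout/wild-type ratio of 0.25 and a log2 fold change of −2. I would write: "Normalised microarray signal for gene X was approximately fourfold lower in immortalised Ip6k1 knockout fibroblasts than in wild type (mean of two independently derived lines per genotype), identifying it as a candidate for follow-up." Give the individual values alongside, and reserve "regulated by IP6K1" until re-expression or acute depletion supports it.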